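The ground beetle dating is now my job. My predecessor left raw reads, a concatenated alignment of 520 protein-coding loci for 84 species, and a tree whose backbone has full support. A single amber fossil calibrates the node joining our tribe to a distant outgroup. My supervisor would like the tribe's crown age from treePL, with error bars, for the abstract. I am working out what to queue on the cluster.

Above all, I need to date several versions of this dataset. I'll reproduce the inherited pipeline and realign the same sequences another way, making sure one alignment follows codons. Then I'll drop beetles below 15%, 50% or 80% of loci, provided the crown and amber nodes keep their defining taxa. That makes six jobs, each estimating its own branch lengths, cross-validating smoothing and dating bootstrap trees against the same fossil age.

Is that overkill with such a solid backbone? No, because support concerns who is related to whom. The date follows the tribe's depth as a fraction of the amber node's depth, and realigning that distant outgroup could change it considerably. Even a thousand bootstraps of the inherited matrix would conceal this. An age half again as old is conceivable, as is a much younger one, though evidence on typical shifts is slim.

Any disjoint intervals will send me back to the outgroup columns and long terminal branches, testing one change at a time on matched taxa. Afterward, I'll vary the calibration and clock model for the two extremes and the version whose data I trust most. The abstract gets the defensible spread, labeled as a sensitivity range.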